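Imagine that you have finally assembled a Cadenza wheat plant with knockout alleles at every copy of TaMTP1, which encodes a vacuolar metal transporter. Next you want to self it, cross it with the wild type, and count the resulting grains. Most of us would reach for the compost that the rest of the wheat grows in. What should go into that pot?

Fill it with equal volumes of sand and perlite, and wash the seedling's roots before planting. In compost, zinc ruins this mutant's pollen and female fertility alike, and even soil with half the zinc gives no selfed grain. Your feed should contain just 0.005 µM ZnSO₄, plus 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES, at pH 5.8. Selfing and crossing then both work, so apply it thrice weekly until maturity.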